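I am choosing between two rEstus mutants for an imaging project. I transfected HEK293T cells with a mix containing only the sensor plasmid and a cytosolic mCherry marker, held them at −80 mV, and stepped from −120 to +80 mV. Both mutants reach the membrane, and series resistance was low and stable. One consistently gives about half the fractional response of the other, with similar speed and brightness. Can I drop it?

Yes. A ranking like this becomes suspect when the cells also express added Kir2.1, which suppresses ASAP-type sensors by different amounts depending on the mutation, even under clamp. Your transfection contained just sensor and marker, and the pipette set the voltage, so that concern does not apply.

Finish the usual analysis. Subtract background, correct for bleaching, normalize each cell to −120 mV and fit its fluorescence against voltage with a Boltzmann curve. Keep the mutant with the larger change across the voltages your project will cover.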